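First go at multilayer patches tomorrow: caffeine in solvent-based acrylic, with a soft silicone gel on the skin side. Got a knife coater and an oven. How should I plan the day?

Make the acrylic layer in the morning, cure the silicone directly on it after lunch, and leave testing until the next day. Separately cured, laminated gel bonds poorly and can stay on the skin. Tonight, check that you have low-density polyethylene or fluorosilicone liner to cover the cured gel, as it can bond to ordinary siliconised liner, and that your oven is solvent-rated.

- Start by mixing caffeine at about 1% of adhesive solids, since it crystallises readily. Prepare a placebo too, and let both stand capped to clear bubbles.
- By mid-morning, coat onto backing in a hood with a 200 to 250 µm gap. Air-dry for 15 minutes, then give it about an hour at 80 °C, as leftover solvent can hinder the gel's cure. Weigh punched discs, aiming for roughly 50 g/m² of adhesive.
- Before lunch, cure a dab of gel on active, placebo and plain polyester. If it sets only on polyester, the acrylic or leftover solvent is inhibiting it. If only the active fails, suspect the caffeine.
- If all three set, coat 150 to 200 µm of gel directly on the cooled acrylic, since layers around 100 µm or less may undercure and detach. Cure to the datasheet, or try 80 °C for 20 minutes. If a dab fails, dry longer and retest with a hotter cure. As a last resort, cure it on fluorosilicone liner until just set, roll it onto the acrylic and finish curing.
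- Finish by covering, cutting and pouching.

Wear nitrile gloves, because latex poisons the cure, and mix gel just before use. Next morning, check that the layers peel off a surface together, then look for caffeine needles under a microscope, repeating after a week.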